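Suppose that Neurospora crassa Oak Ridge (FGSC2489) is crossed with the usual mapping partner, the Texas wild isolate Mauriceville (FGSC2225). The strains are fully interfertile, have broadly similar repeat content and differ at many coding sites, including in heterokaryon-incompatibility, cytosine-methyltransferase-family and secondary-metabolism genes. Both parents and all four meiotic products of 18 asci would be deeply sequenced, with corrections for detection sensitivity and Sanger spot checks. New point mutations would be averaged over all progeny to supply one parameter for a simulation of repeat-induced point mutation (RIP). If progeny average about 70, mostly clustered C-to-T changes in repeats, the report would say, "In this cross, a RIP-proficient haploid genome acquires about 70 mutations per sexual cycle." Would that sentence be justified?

The sentence needs the mutations to be real, to be caused by RIP, and to have been averaged over genomes that are RIP-proficient.

Deep sequencing of both parents, sensitivity corrections and Sanger checks support the count. Clustered C-to-T changes in repeats are the expected RIP signature. Products of one ascus share mutations, so I have 18 independent units at most, but that affects the uncertainty without biasing the mean.

What establishes "RIP-proficient"? I am tempted to assume it because both strains are wild type and routinely crossed, but neither fact measures RIP. Full fertility doesn't require it, and similar repeat content shows only that both offer targets. Meanwhile, the strains differ in cytosine-methyltransferase-family genes, the family containing RID and DIM-2, which mediate RIP. Those differences may be harmless, but nothing given tells me so.

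Would a weak parent show up in the average? RIP acts before karyogamy, while the parental genomes are in separate haploid nuclei. Each spore then inherits about half its genome from each, so the mean over a complete tetrad is the mean of the two parental burdens. If both genomes acquire 70 mutations, I get 70. If one acquires 140 and the other almost none, I also get 70, with the same clustered signature. Recombination and assortment spread the mutated segments among the spores, so their totals needn't look odd either.

The nuclei share cytoplasm, and a proficient partner might supply what the other lacks. However, I can't assume complete rescue, and the pooled count cannot demonstrate it. The parameter could therefore be about twofold too low for a proficient genome. Saying "in this cross" doesn't fix that, because the number is still attributed to such a genome.

The planned reads can settle whether the burdens differ. The strains' many sequence differences let me assign mutations to their parental haplotype using flanking markers, then calculate a count for each parent in each ascus, allowing for callable repeat sequence.

The sentence is not justified by the average alone. I would report that "progeny of this cross carried about 70 new mutations on average, mostly characteristic of RIP," and split the mutations by parent of origin before giving the simulation a single rate.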